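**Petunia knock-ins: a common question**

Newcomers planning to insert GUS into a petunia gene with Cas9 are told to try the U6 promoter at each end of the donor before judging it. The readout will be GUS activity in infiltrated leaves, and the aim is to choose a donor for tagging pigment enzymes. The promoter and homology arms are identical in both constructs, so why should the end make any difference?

The cause is unsettled. Transcription back through the donor may open the duplex, or the extra DNA may shield one arm. At NbPGK in infiltrated Nicotiana benthamiana, right-end U6 boosts signal about fourfold and left-end U6 gives no detectable boost. In petunia, treat right as the favorite.

1. Build forward-left, reverse-right and promoterless donors, because testing both ends works under either explanation.
2. Assay each with and without nuclease, since unintegrated donor might add signal.
3. Advance the placement with the greatest nuclease-dependent gain over the promoterless donor.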